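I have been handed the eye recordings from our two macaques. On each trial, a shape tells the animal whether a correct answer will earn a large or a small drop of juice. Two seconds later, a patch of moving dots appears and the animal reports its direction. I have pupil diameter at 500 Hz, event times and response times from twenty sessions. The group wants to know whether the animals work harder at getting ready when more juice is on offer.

A quick analysis could wrongly report that juice makes no difference. It would compare late pupil size with a pre-cue baseline, but effort may arrive just before the dots, and the sluggish pupil would barely have grown by then. That distant baseline probably adds drift, too. Dilation rate responds sooner, so I need a slope.

My window should run from about 700 ms before the dots to 300 ms after, since cognitive responses to a target take roughly 400 ms. Our dots are bright enough to risk a light reflex, so I will stop near 200 ms. These are human timings with thin support, and monkey pupils may react faster. Before comparing rewards, I will therefore pool all trials, fix the start where the final rise begins, and check that I stop before any constriction.

For each session's cleaned condition averages, I will compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with diameter p and time t in seconds.

I want to see a roughly straight ramp, an effect that survives small window shifts, and quicker answers after steeper rises. Size stays as a secondary measure, and arousal remains a possible explanation.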